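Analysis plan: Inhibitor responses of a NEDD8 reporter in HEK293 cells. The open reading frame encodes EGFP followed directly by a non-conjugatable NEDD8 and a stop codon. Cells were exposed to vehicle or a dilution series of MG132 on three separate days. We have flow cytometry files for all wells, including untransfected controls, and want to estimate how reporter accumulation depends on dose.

The usual analysis treats mean fluorescence as a measure of reporter abundance, which fails if the accumulating protein is dark. That happens in mammalian cells when non-cleavable NEDD8 is joined directly to GFP's N-terminus, and it calls for a spacer and a check of fluorescence per unit of protein. Our construct carries NEDD8 at the C-terminus, where this loss has not been seen. We will therefore keep the construct and analyze the existing files conventionally.

1. We will gate live single cells identically across all wells and confirm that signals lie within the detector's range.
2. We will subtract the mean of untransfected cells to remove autofluorescence.
3. We will divide each corrected mean by the corrected vehicle mean from the same day.
4. We will plot fold change against log concentration, treating days as independent replicates, and fit a dose-response curve.

The report will give accumulation and viability at each dose, with uncertainty. A half-maximal concentration will be quoted only if the response reaches a plateau.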